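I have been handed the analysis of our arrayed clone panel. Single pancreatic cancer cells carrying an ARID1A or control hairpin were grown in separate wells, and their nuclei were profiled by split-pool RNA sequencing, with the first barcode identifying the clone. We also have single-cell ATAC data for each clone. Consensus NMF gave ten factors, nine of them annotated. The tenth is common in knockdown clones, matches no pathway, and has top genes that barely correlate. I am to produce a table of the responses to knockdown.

I could list nine factors and call the tenth residual, but that might omit the main response. If each nucleus expresses a different subset of derepressed genes, NMF can pool those subsets into one factor. Naming it as a state would then be wrong too. Using wells and nuclei changes none of this, so here is what I need to do.

1. I will factorize both arms together, scale usage to sum to one per nucleus, and check that this factor rises with knockdown while another captures baseline identity.

2. For each factor, I will take its top 20 genes and the top 5% of nuclei with nonzero usage. Drawing up to 100 nuclei 200 times, I will compute median pairwise cell-cell and gene-gene Pearson correlations, with a coherent program as my benchmark.

3. I will repeat the gene-gene calculation in equally sampled usage bins. A variability axis stays incoherent even in the highest bin.

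4. For clones with at least 20 nuclei, I will measure dispersion as median distance to the clone centroid in 30 principal components, then take its Spearman correlation with median usage.

5. The decisive comparison is with shuffled data. I will permute each gene independently across nuclei, using 1,500 variable genes plus the factor's top 50, and refit at rank ten on 30 shuffles. Each null factor gets a similarity and a correlation with the observed dispersion. I am looking for unusually low similarity and an unusually high correlation, with P = (1 + null values at least as extreme)/(1 + null factors). Shuffling cannot exclude depth artifacts, so I will also match depth and check within knockdown clones alone.

6. I will correlate every factor's clone-level usage with median ATAC peak entropy across cells, using well-detected regulatory peaks, to see whether this one stands out positively.

7. I will judge any replicate by these properties, since its genes may differ.

If everything agrees, my table will say "signature-poor axis of transcriptional variability." If the factor tracks quality, it is technical, and otherwise it stays unresolved. The precedent is only one regulator in pancreatic lines, so my own tests must carry the claim.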